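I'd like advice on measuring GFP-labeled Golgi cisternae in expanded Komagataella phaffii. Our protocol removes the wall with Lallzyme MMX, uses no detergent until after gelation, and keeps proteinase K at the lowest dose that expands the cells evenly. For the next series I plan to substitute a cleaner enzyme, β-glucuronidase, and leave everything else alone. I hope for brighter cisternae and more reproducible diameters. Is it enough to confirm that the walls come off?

You also need to check expansion and retitrate proteinase K. Your dose was set with Lallzyme and has no margin. In fission yeast on minimal proteinase K, merely adding PMSF to the Lallzyme step turns even, fivefold expansion into a jumble of unexpanded, undersized and misshapen cells. β-Glucuronidase can yield fully expanded cells, but that is no guarantee it will do so in Komagataella at your present dose.

Divide one fixed culture between Lallzyme and β-glucuronidase, both free of inhibitors. After embedding, treat each with your current proteinase K dose and a higher one, giving four conditions. Standardize the stock by tyrosine release from casein, since labels can overstate activity. Compare GFP brightness, cell shape and the spread of expansion factors. If the new enzyme works only with more proteinase K, judge its brightness at that dose.

Continue withholding detergent until the proteinase K buffer, which should contain 0.2% Triton. Afterward, try 0.05% fresh glutathione in the gelation mix, where any gain will be modest. Switch enzymes only if β-glucuronidase gives the brightest uniformly expanded cells, and otherwise stay with Lallzyme.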